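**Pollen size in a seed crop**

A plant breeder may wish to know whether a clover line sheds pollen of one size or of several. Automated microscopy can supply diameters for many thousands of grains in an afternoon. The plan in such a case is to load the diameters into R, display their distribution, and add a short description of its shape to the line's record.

Begin with Hartigan's dip test on the unrounded diameters, `diptest::dip.test(d)`, and display them with `DataVisualizations::MDplot(d)`. The familiar `vioplot` is inadequate for this purpose at its defaults. Even in very large samples, it gives a single bulge for two equal Gaussian classes separated by about 2.5 within-class standard deviations, so two pollen sizes could be recorded as one. Where a low p-value and several pronounced peaks coincide, enter the line as multimodal, naming the test and plot. Where both signs are absent, enter "no evidence of multimodality".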